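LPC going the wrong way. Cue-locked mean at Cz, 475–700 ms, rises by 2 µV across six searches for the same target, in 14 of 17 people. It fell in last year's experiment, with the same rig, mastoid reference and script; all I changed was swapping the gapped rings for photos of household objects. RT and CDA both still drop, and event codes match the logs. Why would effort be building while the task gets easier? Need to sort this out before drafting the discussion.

Effort probably isn't building. Your RT and CDA both suggest falling demand, and with photos you may no longer be measuring an LPC. Rings are all familiar within minutes, whereas each new photo has room for a large repetition effect. There are three candidates, likeliest first.

1. A negativity is shrinking. Photos can evoke a frontocentral negative slow wave in your window, so voltage rises as it fades with repetition. Measure the earlier N2 (200 to 250 ms) and N400 (350 to 450 ms) separately. Both fade mostly between the first two presentations, and a late effect matching the N400's pattern and map may be lingering familiarity.
2. Recognition is adding an old/new positivity. The sixth minus first difference should be parietal, at roughly 500 to 800 ms. Both effects may be present.
3. The baseline is shifting, because faster responses or breaks between runs change what precedes the cue. Inspect a longer precue period and try an earlier baseline.

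First plot Fz, Cz and Pz and map your window, collapsed across repetitions. A sustained frontocentral negativity supports the slow wave, and a centroparietal positivity an LPC. Then plot the difference wave and its maps, and retest without presentation one. If objects returned in later runs, a more positive first cue on their return would support a repetition account.

In the discussion, rest the working memory claim on the CDA. If the maps agree, describe the rise as a shrinking negativity, probably a slow wave, without treating it as a pure measure of effort. Confirming a picture repetition effect would take rings and photos in one session, ideally including photos repeated without being search targets.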